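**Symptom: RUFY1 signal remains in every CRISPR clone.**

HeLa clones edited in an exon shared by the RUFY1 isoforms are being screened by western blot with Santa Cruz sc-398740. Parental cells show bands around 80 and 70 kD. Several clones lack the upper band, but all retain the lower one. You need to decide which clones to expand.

**Likely cause:** This antibody produces a non-specific 70 kD band in HeLa that persists when RUFY1 is depleted. It happens to match the short isoform's size. Scoring both bands can therefore make a complete knockout look partial. If they start equally bright, such a clone appears to retain half its protein.

**Remedy:** Rescore using the 80 kD position only.

1. Exclude the lower band from sample and background boxes, extending the gel run if necessary.
2. On a dark-background image, multiply box area by the difference between band and background means.
3. Normalize to the loading control, then to the parental mean on that blot.
4. Keep clones near zero, recording the result as loss of long-isoform RUFY1.

**Confirmation:** Some short isoform could be hidden under the persistent band. Establish complete loss by sequencing the edit and probing with an antibody validated for both forms. The cross-reaction is not widely characterized, so check your lot against an efficient knockdown of all isoforms.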